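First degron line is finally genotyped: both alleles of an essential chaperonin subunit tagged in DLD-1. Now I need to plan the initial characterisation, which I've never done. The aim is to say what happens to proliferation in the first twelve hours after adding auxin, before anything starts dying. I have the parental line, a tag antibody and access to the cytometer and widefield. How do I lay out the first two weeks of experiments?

I'd spend week one establishing how fast the protein goes and when death starts, then week two measuring proliferation with EdU pulses and a pulse-chase. Twelve hours is only about half a DLD-1 doubling, so cell counts will barely separate.

First freeze early stocks, test for mycoplasma and confirm which TIR1 you have. Use 500 µM IAA for wild-type TIR1, or 1 µM 5-Ph-IAA for F74G. Blot for the tag at 0, 0.5, 1, 2, 4, 8 and 12 hours, with dilutions of untreated lysate to estimate what remains. Aim for about 90% loss within a couple of hours, and check TIR1 expression first if it falls short.

In parallel, compare untreated tagged and parental growth over four days. Slower growth suggests the tag or leaky degradation is already hurting, and comparing protein levels will need an antibody to the subunit itself. Also image both lines with and without auxin for 48 hours with a dead-cell dye, and run annexin V at 8, 12 and 24 hours, including floaters. If death starts early, shorten your window.

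In week two, seed about 200,000 cells per six-well well two days ahead. Treat both lines with auxin or vehicle for 3, 6, 9 and 12 hours, staggering additions so you harvest together. Add 10 µM EdU for the last 30 minutes, apply a fixable viability dye, then fix, permeabilise, click and stain for phospho-histone H3 and DNA. Include a no-EdU control, collect 20,000 singlets and run it on three separate days.

Losing a chaperonin might slow every phase together, which would leave phase fractions looking normal. To check that cells are advancing, give parallel wells their 30 minutes of EdU before treatment, wash, add auxin or vehicle, and harvest at 0, 4, 8 and 12 hours. Compare how quickly the labelled cells reach 4N and return to G1.

Report that progression alongside phase fractions, mitotic index and median EdU intensity within S phase from the final pulse, which catches slowed replication even if the fractions never move. Parental cells with auxin control for the compound itself. If your widefield has incubation, filming every ten minutes adds division rates and mitotic duration.

If this is a CCT subunit, normalise blots to total protein, because actin and tubulin are its clients, and don't assume that rounded cells are mitotic.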